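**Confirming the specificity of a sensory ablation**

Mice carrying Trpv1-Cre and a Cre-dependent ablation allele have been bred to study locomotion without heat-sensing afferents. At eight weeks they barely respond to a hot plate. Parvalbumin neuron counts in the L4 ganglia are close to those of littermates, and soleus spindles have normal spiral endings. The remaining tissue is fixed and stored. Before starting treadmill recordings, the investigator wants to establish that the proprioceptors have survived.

Proprioceptors differ in gene expression according to the muscle they supply. Some serving back muscles express Trpv1 before birth, so Trpv1-Cre recombines in them. The soleus cannot reveal their loss, and lumbar counts dilute it:

Pooled loss = subtype's share × fraction killed.

Back-type cells form roughly a tenth of L3-L4 proprioceptors and 60% of mid-thoracic ones. Killing half would lower the respective counts by about 5% and 30%. Make three comparisons with littermates.

1. Count parvalbumin/Runx3 double-positive neurons per ganglion, keeping T6-T9 separate from L3-L4.
2. Stain erector spinae and soleus for VGLUT1 and neurofilament. Record absolute numbers of innervated spindles and tendon organs in matched regions, because percentages miss spindles that never formed.
3. Stain thoracic and lumbar cord for VGLUT1 and ChAT. Count boutons on motor neuron somata and proximal dendrites, separating the median motor column (back) from the lateral column (limb).

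Selective loss reduces back muscle endings and median column boutons while leaving limb values normal. How many cells a given ablation kills is not established, so claim sparing only after making these measurements.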